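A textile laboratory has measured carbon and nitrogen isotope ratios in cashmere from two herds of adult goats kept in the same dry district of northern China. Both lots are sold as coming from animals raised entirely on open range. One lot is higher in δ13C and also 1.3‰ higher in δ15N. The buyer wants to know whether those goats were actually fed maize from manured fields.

Fibre records a dietary mixture. With C4 fraction f, estimated from δ13C, and equally nitrogen-rich forages,

δ15N = (1 − f)B + f(B + D) + T = B + fD + T.

Here B is the C3 baseline, T is trophic enrichment, and D is wild C4 herbs' natural excess, regionally about 2.3‰ and roughly 1–5‰ across species. Between herds, B and T cancel, leaving D × (f2 − f1) without any manure. Deduct this from 1.3‰, and suspect manuring only if the remainder clearly exceeds its uncertainty. Evidence for D varies, and it may vanish or reverse, so measure unmanured local forage.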